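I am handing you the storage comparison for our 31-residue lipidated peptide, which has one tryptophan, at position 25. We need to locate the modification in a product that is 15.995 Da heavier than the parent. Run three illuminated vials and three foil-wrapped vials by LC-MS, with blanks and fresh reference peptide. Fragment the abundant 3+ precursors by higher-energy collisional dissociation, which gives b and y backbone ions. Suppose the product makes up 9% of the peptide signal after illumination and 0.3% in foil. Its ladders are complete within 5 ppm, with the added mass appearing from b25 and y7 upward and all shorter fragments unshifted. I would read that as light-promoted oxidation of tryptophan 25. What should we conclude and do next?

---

A gain of 15.995 Da matches one oxygen atom, so the open questions are where it sits and when it was added. In a 31-residue peptide, b25 is the first b ion containing residue 25, and y7, which spans residues 25 to 31, is the first y ion containing it. With b24 and y6 unshifted, the two ladders independently bracket the same residue.

The lipid could in principle be oxidised, but its added oxygen would then track the attachment residue or leave with the lipid. Oxidation of another side chain would likewise move the step in both ladders. A substantial mixture of sites would produce some shifted shorter fragments, and none is present. Oxygen migration during fragmentation is a poor explanation for such a clean, complementary boundary, and complete ladders within 5 ppm leave little room for misassignment.

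Electrospray can itself oxidise tryptophan, as can sample handling. However, the foil-wrapped samples pass through the same source and preparation and show only 0.3%, against 9% after illumination. Fresh reference peptide covers material present at the outset, and blanks cover carryover. Foil may also change vial temperature somewhat, but a modest thermal difference is unlikely to produce a thirtyfold contrast under ordinary storage illumination. Tryptophan is well known to be susceptible to photo-oxidation, so the chemistry fits the comparison.

Light could act directly on the indole or through a sensitiser or peroxide in the solution, but either route is still light-promoted oxidation. The fragments do not distinguish isomers such as hydroxytryptophan and oxindolylalanine, and the 9% is a share of signal, which need not equal the molar fraction. Neither limit affects the location, which is the question being asked.

The proposed reading stands with high confidence, and no further experiment is needed to support it. Run the comparison as designed and, given these results, report the product as light-promoted addition of one oxygen at tryptophan 25, at 9% of peptide signal versus 0.3% in foil. Store the peptide protected from light.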